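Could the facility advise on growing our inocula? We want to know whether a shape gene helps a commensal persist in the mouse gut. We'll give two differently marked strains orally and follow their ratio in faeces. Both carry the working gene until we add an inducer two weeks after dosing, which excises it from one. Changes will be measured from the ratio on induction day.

With a shape gene and an unspecified culture step, we first ask whether a state acquired beforehand could persist into the test. Deletion mutants can look normal in stationary phase, so dosing from overnight cultures can disguise a serious colonization defect. For that to happen, though, the cells must already be mutant in the flask, with an abnormality for stationary phase to hide.

Yours have the working gene when swallowed. They lose it only after two weeks of life in the gut, and your baseline is taken then.

Ordinary overnight cultures will therefore do. Grow both strains in the same medium, wash them, mix equal viable numbers and dose as usual, then divide each later faecal ratio by that mouse's ratio at induction.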